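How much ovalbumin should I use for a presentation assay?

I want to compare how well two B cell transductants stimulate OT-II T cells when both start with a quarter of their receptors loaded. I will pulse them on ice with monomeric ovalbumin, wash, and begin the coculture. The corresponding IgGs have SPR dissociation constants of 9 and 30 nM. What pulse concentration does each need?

Most people would use KD/3, giving 3 and 10 nM, but soluble affinities can mispredict receptor loading, and even which clone loads better. Unequal loading would then masquerade as different presentation. How commonly this happens is uncertain, so check your transductants.

Gate on equal surface immunoglobulin with a Fab. Titrate ovalbumin to saturation using your exact pulse and wash timing, detecting with a noncompeting antibody. For each clone, choose the dose where (signal − background)/(plateau − background) equals 0.25. Also chase labeled ovalbumin with excess unlabeled protein to learn how long each load lasts.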